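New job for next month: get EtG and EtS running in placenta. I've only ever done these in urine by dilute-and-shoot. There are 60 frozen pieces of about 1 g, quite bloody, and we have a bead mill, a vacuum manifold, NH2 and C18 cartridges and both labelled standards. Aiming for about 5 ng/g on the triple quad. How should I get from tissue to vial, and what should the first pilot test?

I'd homogenise, precipitate with acetonitrile and clean up on NH2, since C18 barely retains either analyte. These are starting conditions to test on spare placenta:

- Cut 250 mg while partly frozen, sampling consistently. Blot but don't rinse, because both analytes wash out.
- Add 5 ng of each labelled standard and 250 µL cold water. Mill with ceramic or steel beads for two or three 30 second bursts, cooling between them.
- Mix with 2 mL cold acetonitrile, transferring to a larger tube if needed. Sonicate for 10 minutes, chill, and spin at about 10,000 g for 10 minutes.
- Condition the NH2 with methanol, 1% aqueous formic acid and acetonitrile, then load slowly. Wash with acetonitrile and then methanol, using 1 mL per step for a 100 mg bed.
- Elute with two 1 mL portions of freshly made 5% ammonium hydroxide in methanol. Dry under nitrogen at 40 °C, take up in 100 µL of 0.1% aqueous formic acid, and spin again.

At full recovery, 5 ng/g gives 12.5 ng/mL in the vial, so check now that you can comfortably see about 3 ng/mL. Keep your urine LC method, adding a high-organic flush for phospholipids.

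The first pilot should separate recovery from suppression. Use three placentas, including a very bloody one, each unspiked and spiked before or after extraction at 5 and 50 ng/g. Add solvent standards and a reagent blank, and keep the loads and washes to trace losses. Aim for accuracy and precision within 20% at 5 ng/g, with passing ion ratios.

Ammonia in methanol can release matrix too, so if suppression is heavy, try eluting in 1 mL stages, drying the bed before each elution. Collect EtS with 5:95 ammonium hydroxide (25% stock)/acetonitrile, which leaves EtG bound. Wash off interferences with 1% formic acid in methanol, then methanol, and collect EtG with 3% formic acid in methanol. Evaporate the fractions separately to avoid suppression from ammonium formate. This is a meconium cleanup and may need adjusting, so assay every fraction from spiked placenta.

Alternatively, pass the aqueous extract through conditioned C18 and collect the flow-through plus a water rinse. If analyte breaks through the NH2, use more acetonitrile or a larger bed. Also try simply drying and reconstituting the supernatant, which may be enough on a sensitive instrument.

Start sourcing blank placenta now, as you'll need a screened pool for calibrators from about 2.5 to 500 ng/g.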